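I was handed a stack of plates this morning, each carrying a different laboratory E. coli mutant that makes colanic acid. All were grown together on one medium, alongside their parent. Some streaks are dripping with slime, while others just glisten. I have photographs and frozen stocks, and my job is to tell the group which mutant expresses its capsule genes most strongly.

Ordinarily I would pick the slimiest, but slime can mostly reflect shedding. A barely glistening mutant could anchor its polymer and have much higher expression. For now, I will describe the colonies and call the ranking undetermined. I need RT-qPCR of *wza* and *rprA* under matching growth conditions, normalized to 16S rRNA and then the parent. Anchored capsule can keep cells from pelleting, so I must check for cloudy supernatants and keep those cells. The evidence is too slim to reverse the visual order, so my transcripts will have to decide.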